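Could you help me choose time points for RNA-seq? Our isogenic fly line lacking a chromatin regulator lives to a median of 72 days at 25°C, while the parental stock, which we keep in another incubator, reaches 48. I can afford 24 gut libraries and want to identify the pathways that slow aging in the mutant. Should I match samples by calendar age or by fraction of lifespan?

Sequencing now could give you a "longevity signature" that really describes an infected parental gut. Your mutant's lifespan is normal for a healthy fly, while 48 days is short. Nora virus often persists unnoticed in stocks and may create apparent extensions of 30–60%, even between isogenic lines. That range rests on thin evidence, so check your own flies first.

1. Run Nora RT-qPCR on both lines at three weeks or older, with a host reference gene and a positive control.
2. If either tests positive, give embryos from both three minutes in 3% bleach and two one-minute washes in distilled water.
3. Supply the same cultured commensals to each. Do not match their gut flora with used parental food, which could restore the virus.
4. Wait at least two generations and confirm that descendants are negative. Keep them apart from other flies, and recheck each aged cohort for reinfection.
5. Remeasure survival in three independent cohorts, comparing medians by ANOVA.

If the advantage survives, sample both genotypes at days 10, 30 and 50 with four replicates. If it vanishes, save your libraries.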